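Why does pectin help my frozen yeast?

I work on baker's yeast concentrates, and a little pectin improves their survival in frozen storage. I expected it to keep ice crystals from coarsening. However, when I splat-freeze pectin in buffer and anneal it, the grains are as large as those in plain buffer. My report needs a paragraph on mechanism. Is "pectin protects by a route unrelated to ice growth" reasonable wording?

Best answer: Repeat the assay with yeast in the drops, both with and without pectin. An additive that does nothing in buffer can still restrain ice growth among cells, and your concentrate is full of them.

Wash the yeast, match both suspensions to your product's density, and use the pectin dose that protects. Run your two original solutions alongside, with three or more independent replicates of everything. After 20 minutes at −8 °C, average the ten biggest grains in each field.

Now divide the pectin value by its pectin-free control within each pair. Using yeast alone as the denominator accounts for cells simply getting in the way of ice. If the yeast ratio is clearly under one and under the buffer ratio, you have cell-dependent inhibition. Confirm slower growth in a sucrose sandwich assay, then say it may contribute to survival. If neither pair responds, your argument becomes much stronger.

Support for this effect comes from just one polymer and red cells, so yeast may differ. For now, write: "Pectin alone showed no detectable inhibition; activity with yeast remains untested."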